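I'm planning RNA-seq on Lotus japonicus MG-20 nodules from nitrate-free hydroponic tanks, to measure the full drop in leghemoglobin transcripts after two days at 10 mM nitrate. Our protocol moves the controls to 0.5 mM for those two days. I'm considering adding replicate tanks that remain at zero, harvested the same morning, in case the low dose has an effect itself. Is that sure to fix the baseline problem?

Yes, because plants that receive no nitrate cannot already be repressed by it. Without them, you could understate the drop, since two days at 0.5 mM can take away something like a third to two-thirds of these transcripts in MG-20. That loss occurs in the nodule, so sequencing inherits it just as qRT–PCR does, and extra reads cannot recover the missing comparison.

Add the tanks, set 0 mM as the reference level in your model, and report separate contrasts for 0.5 versus 0 and 10 versus 0.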